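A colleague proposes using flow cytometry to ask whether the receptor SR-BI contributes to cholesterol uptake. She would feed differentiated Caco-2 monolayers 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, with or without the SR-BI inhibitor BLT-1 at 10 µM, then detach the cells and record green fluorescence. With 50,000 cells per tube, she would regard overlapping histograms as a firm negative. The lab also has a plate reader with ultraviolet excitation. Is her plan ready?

Each event on a cytometer reports how much labelled molecule a cell has accumulated, so a histogram reveals inhibition only if that particular molecule's uptake changes. In Caco-2 cells fed these micelles, BLT-1 leaves NBD uptake intact while cutting uptake of 21-methylpyrenyl-cholesterol by over half. Counting more cells would only measure the unchanged signal more precisely, and could not eliminate SR-BI.

She should feed the pyrene probe at 5 µM. A standard blue laser will not excite it, so she should wash with buffer containing 2 mM taurocholate, lyse in 0.5% SDS, and read at 330 nm excitation and 400 nm emission against standards in lysate. A smaller drug effect after SR-BI knockdown would tie the result to the receptor.

Findings on NBD are mixed between labs: its uptake can decline in Caco-2 with high-dose ezetimibe, a cholesterol absorption inhibitor, and in mouse macrophages lacking SR-BI. Keeping it as a passive reference would require her own ezetimibe and knockdown tests.

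The main comparison should move to pyrene on the plate reader.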